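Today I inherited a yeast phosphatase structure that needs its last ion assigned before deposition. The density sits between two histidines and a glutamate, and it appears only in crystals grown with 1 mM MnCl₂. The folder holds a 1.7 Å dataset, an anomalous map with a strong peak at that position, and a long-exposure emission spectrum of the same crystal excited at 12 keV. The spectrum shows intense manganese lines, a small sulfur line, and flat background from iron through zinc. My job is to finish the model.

Is there any reason to hesitate over manganese? Dependence on an added salt can mislead when the crystal also contains a tighter-binding metal, such as zinc picked up from reagents or labware. The site can then hold a mixture while still giving a convincing manganese signal, and I would need data across each candidate's edge to sort it out.

Here the spectrum answers that concern. Excitation at 12 keV is well above the zinc edge, and the exposure was sensitive enough to pick up sulfur. Zinc filling a meaningful share of this site would have produced a line near 8.6 keV. There is none, and iron, cobalt, nickel and copper are missing too. Since this is the very crystal that gave the diffraction data, there is no competitor to locate.

I will place Mn²⁺, refine its occupancy and B-factor, and inspect the ligand distances and residual density. Then I will deposit it as manganese, citing the anomalous peak and the spectrum. No further beamtime is needed.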